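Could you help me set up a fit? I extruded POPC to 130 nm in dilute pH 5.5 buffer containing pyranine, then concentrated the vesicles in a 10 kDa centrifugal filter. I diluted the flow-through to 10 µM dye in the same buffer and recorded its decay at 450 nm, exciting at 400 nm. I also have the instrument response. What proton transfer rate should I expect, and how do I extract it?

Expect the ordinary bulk-water rate, about 9 ns⁻¹. Pyranine can slow to roughly half that when it is trapped inside phosphatidylcholine vesicles and the external dye has been removed, probably because it interacts with the membrane. You measured the flow-through, however. The vesicles stayed above the filter, so your cuvette holds free dye in buffer and the usual analysis applies.

Fit the initial decay with a model convolved with your instrument response. Start the transfer rate at 9 ns⁻¹, corresponding to about 110 ps, and let it float. Avoid forcing one exponential through the whole trace, since the late signal comes from protons recombining with the excited dye.

If you want to analyse that tail, subtract the background and multiply the intensity by exp(t/τ), with τ ≈ 5.5 ns. On logarithmic axes, the late slope should be near −1.5 for three-dimensional diffusion, although buffer can steepen it by scavenging protons.

A fitted rate near 9 ns⁻¹ needs no further purification or explanation. Report it with your buffer, pH and temperature.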